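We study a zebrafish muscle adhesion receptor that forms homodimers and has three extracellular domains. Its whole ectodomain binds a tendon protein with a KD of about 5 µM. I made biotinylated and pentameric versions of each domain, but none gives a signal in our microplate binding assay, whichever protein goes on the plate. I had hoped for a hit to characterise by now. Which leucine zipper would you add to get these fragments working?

Your fragments came from a homodimer, and their only test has been in washed wells. Such fragments can look inactive both ways round while retaining nearly full affinity by surface plasmon resonance (SPR), so you may need no zipper. How often this happens is unknown, but your existing proteins let you check.

1. Load all three biotinylated domains and the whole ectodomain onto separate streptavidin surfaces, in molar amounts matching about 150 response units of tag-only reference.
2. Gel-filter the monomeric tendon protein just before use, since aggregates exaggerate affinity.
3. Inject 0.5 to 50 µM in duplicate, at 20 µl/min for plateaus and 100 µl/min for kinetics.
4. Subtract the reference and fit plateau response against concentration C using R = Rmax × C / (KD + C).
5. Compare each KD and dissociation rate with the whole ectodomain's, and retry negatives at higher density with a matched reference.

A domain that binds specifically and saturably at near-intact affinity holds the main site. Zippers and adjacent pairs become worthwhile if none binds and you have checked folding and oligomeric state.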